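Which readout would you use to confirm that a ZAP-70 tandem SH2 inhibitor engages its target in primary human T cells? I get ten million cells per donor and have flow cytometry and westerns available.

I'd use ZAP-70 co-immunoprecipitation with CD3 zeta, since that is the interaction your compound should block.

1. Pretreat four million cells each with vehicle or inhibitor for an hour, then crosslink CD3 for two minutes at 37°C.
2. Lyse in cold 1% NP-40 with phosphatase inhibitors, keeping compound present to limit rebinding.
3. Pull down zeta and blot for ZAP-70, phospho-zeta and total zeta. Expect less ZAP-70 relative to phospho-zeta.
4. Use the remaining cells for a phospho-flow dose response, at 200,000 per well, staining ZAP-70 pY319 and zeta pY142, with unstimulated and Lck inhibitor controls.

Losing pY319 while largely retaining phospho-zeta supports engagement in intact cells and argues against Lck inhibition. Optimise the IP in Jurkats first, and expand the donor cells if the signal is too faint.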